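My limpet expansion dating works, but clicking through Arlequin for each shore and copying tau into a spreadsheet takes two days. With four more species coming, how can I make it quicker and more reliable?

Script it with arlecore, the command-line version of Arlequin, which keeps your method the same. Expect a day or two of setup, then little more than computing time per species.

1. Keep one FASTA alignment per species and one CSV linking samples to shores. Have R check that the IDs match and write one .arp file per species, with each shore as a population.
2. Choose your settings once in Arlequin, including mismatch analysis with 1,000 bootstraps (10,000 for publication), and save the .ars file.
3. Loop arlecore over the projects using those settings.
4. Extract tau, its confidence interval, the thetas, SSD and raggedness from the .res folders into one table. Flag failed fits and shores with fewer than about 15 animals.
5. Plot observed and fitted curves per shore, plus the pooled distribution. With two nonzero peaks, the spatial expansion model can pass while tau follows only the dominant one. If both recur across shores, don't average tau, and check for mixed lineages and simulate one versus two expansions before dating.
6. Calculate time as tau/(2u), where u is the per-site, per-lineage annual rate multiplied by that species' alignment length. Halve any pairwise divergence rate first, or your dates will be twofold too young.

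Run your finished limpet data first. Tau should match your spreadsheet, although bootstrap intervals will vary slightly.

If you would rather not script, Arlequin's batch mode (an .arb file listing your projects) removes most of the clicking. Also check ΦST between shores, because undifferentiated ones can be pooled for fewer, steadier estimates.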